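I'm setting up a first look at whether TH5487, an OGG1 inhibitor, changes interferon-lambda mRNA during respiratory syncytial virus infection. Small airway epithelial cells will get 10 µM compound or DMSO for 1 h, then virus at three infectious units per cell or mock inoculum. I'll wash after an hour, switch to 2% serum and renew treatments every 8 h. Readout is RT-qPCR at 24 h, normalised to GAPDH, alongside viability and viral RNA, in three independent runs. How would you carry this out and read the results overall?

Let's imagine that we get a reproducible interferon shift, with good viability and unchanged viral RNA, and later find that we misread it. The step our controls cannot see is the link from compound to OGG1. DMSO controls for solvent, and treated mock wells reveal effects at baseline, but neither excludes an off-target action that appears only during infection. That is possible with repeated 10 µM dosing, although this is an ordinary cellular concentration for TH5487, and replacing the medium limits accumulation. It would matter for a claim about OGG1. Our present question is whether the compound changes the mRNA, and that answer holds whichever target is responsible.

We could also be misled if GAPDH moved with treatment. A false twofold change would need about a one-cycle shift between the infected groups, which we should notice in raw Ct values at equal RNA input. That is unlikely to escape us, and a second reference gene is a cheap safeguard.

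So we run the four conditions as planned, matching DMSO and medium changes throughout, keeping treatment present during adsorption and restoring it after the wash. We use one virus stock and a matched mock inoculum, then measure IFNL1 and IFNL2/3 in DNase-treated RNA. Our main comparison is infected plus compound against infected plus DMSO within each run, using ΔCt values. Mock interferon may be near or below detection, so we avoid making it the denominator.

We should see strong induction by the virus, and the plan is sound for a first look at whether TH5487 alters it. A consistent shift with similar viability and viral RNA indicates an altered host response. If interferon and viral RNA fall together, reduced stimulus may explain it, while higher interferon with less virus suggests a stronger antiviral response. If viability falls, we lower the dose. We report any change as an effect of TH5487, then test OGG1 dependence with knockdown or an unrelated inhibitor.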